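GsMTx-4, a peptide used at 2.5 µM to inhibit mechanosensitive channels, also cuts calcium responses through the ATP-gated channel P2X1 by about 40% in washed human platelets. P2X1 supports thrombus growth in flowing whole blood, where its antagonist NF449 reduces thrombus volume by roughly a third. Comparing GsMTx-4 only with vehicle therefore cannot tell you how much of its effect is independent of P2X1.

Off-target P2X1 inhibition may account for some of the thrombus reduction, inflating the apparent mechanosensitive contribution. An untested alternative is that mechanosensitive channels promote the release of ATP that activates P2X1. In that case, blocking P2X1 would hide part of their real contribution.

For whole-blood thrombus assays, split each donor's blood into four arms: vehicle, 2.5 µM GsMTx-4, 1 µM NF449, and the two drugs combined. Compare the combination with NF449 alone to test for action beyond P2X1, and compare GsMTx-4 with vehicle for its total effect. Report both reductions with their denominators. This design doubles the arms and leaves less thrombus to inhibit in the NF449 comparison.

GsMTx-4 still shrinks thrombi substantially with NF449 present, which supports a main target other than P2X1. Neither comparison is established as the more accurate estimate of the mechanosensitive contribution, so do not treat their difference as a measure of off-target action.

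The four-arm approach works in PPACK-anticoagulated human blood flowing over collagen at arterial shear, about 1,000 s⁻¹. Partial P2X1 inhibition by GsMTx-4 and complete block by NF449 are established in washed platelets stimulated with the agonist α,β-methylene ATP. Both are inferred for whole blood. P2X1 could also matter with other doses, anticoagulants or shear rates.

For other platelet assays, compare 1 µM NF449 with vehicle in donor-matched samples. Confirm that your NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets with external calcium and 0.32 U/mL apyrase, which prevents P2X1 desensitisation. If NF449 lowers your readout, as both explanations predict, use all four arms. If it does not, keep all four unless NF449 works in your assay medium and you could have detected a drop much smaller than the one GsMTx-4 causes.

Vehicle alone is the right comparison when you want only the drug's overall effect. It also suffices in Meg-01 cells or apyrase-free washed platelets, provided they do not respond to α,β-methylene ATP. To claim that GsMTx-4 reduces thrombi independently of P2X1, run all four arms.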